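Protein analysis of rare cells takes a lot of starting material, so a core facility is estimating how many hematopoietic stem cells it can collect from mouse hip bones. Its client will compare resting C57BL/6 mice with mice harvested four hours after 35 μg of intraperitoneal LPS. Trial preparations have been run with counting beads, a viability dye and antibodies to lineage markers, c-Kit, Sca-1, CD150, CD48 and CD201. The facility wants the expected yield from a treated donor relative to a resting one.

Suppose a bone contains N stem cells, of which a fraction p stain for CD201. A gate requiring CD201 records Np. Therefore:

Observed yield ratio = (N_LPS ÷ N_rest) × (p_LPS ÷ p_rest).

Four hours of LPS lowers p markedly while leaving N stable. If p halves, apparent yield halves with every cell still present.

To eliminate the second factor, count live Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ singlets, without substituting CD201 for Sca-1, and report p separately. Evidence for stable N is narrow, so confirm it in your hip bone preparations.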